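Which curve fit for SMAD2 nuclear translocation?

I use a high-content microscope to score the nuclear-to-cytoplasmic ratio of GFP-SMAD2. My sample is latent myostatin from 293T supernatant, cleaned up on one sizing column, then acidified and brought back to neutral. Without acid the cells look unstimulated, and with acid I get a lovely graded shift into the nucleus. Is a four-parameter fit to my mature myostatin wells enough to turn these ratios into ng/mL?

Best answer: The fit is reasonable, but it will label anything that moves SMAD2 as myostatin. TGFβ and activins do that too, and a sizing column leaves host proteins behind. A latent contaminant could produce exactly the images you describe.

The essential addition is a duplicate set of wells containing 100 nM GASP1, a selective blocker of myostatin and GDF11. Stay below saturation and verify that it abolishes translocation by a similar dose of standard. Turn each ratio into ng/mL first, since the curve bends. Then take unblocked minus blocked and multiply by your dilution. Call the answer GASP1-sensitive myostatin equivalents.

Also put empty-vector supernatant through the same concentration, column and acid steps. It should roughly match whatever survives GASP1, while acid-treated buffer checks for pH effects. Trust the subtraction only if dilutions agree and you recover standard spiked into that mock. The background's source is unproven and it may be modest, but purify further if it dominates.

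Finally, give unacidified complex to cells transfected a day earlier with TLL2, a protease that activates myostatin. Translocation should require TLL2, disappear with GASP1 and be absent with mock.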